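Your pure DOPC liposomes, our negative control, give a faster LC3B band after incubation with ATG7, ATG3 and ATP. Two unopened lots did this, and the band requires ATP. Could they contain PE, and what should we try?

PE contamination is unlikely, especially in two unopened lots. The band is more probably LC3B-AMP, the adenylated intermediate that ATG7 makes using ATP. It can co-migrate with LC3B-II and accumulate when there is no acceptor lipid, so ATP dependence alone does not demonstrate lipidation.

We suggest these checks, in order:

1. Repeat the reaction without liposomes, and separately with only LC3B, ATG7 and MgATP. Run both beside your DOPC reaction and a PE-containing positive control. If the band persists, the DOPC is not responsible.
2. If the result is unclear, float the liposomes through a Nycodenz or sucrose gradient. LC3B-PE rises with them, whereas the adenylate stays at the bottom. Intact mass spectrometry can confirm the adenylate as a gain of 329 Da.
3. If the band needs liposomes and floats, look for PE or PS carried over from a shared extruder, syringes or glassware, and repeat using an untouched vial and clean equipment. If it still appears, send us the lot numbers and gel so that we can arrange lipid analysis.

If it is the adenylate, your liposomes remain a valid negative control. Less ATG7 and a shorter incubation should reduce the background, and a 15% gel with 6 M urea may improve separation. Include a lane without liposomes on each gel to mark its position. If the two species still overlap, your PE reactions may read high too. Float or pellet the liposomes (about 180,000 × g for 30 minutes, checking lipid recovery), run equal proportions of each fraction and count only the fast band recovered with the liposomes as product.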